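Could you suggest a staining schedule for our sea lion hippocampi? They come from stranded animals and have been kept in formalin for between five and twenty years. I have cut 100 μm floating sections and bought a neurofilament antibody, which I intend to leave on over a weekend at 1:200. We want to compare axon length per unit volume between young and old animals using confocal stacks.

A weekend stain could underestimate axon length, because fibers deep in long-fixed tissue may stay unlabeled while the surfaces look convincing. Differences in storage could then pass for differences in age. Plan on about eleven days, with the primary renewed twice.

1. Reduce the autofluorescence that masks thin fibers with 18–24 hours of ultraviolet light, keeping sections in phosphate-buffered saline.
2. Without retrieval or clearing, treat with 0.3% Triton X-100 for 30 minutes, then for two hours with 2% horse serum included.
3. Give three consecutive 72-hour incubations at 4 °C on a shaker, preparing fresh 1:200 primary in blocking solution each time. This step matters most.
4. Wash, then give two rounds of fresh secondary, each for two hours at room temperature.

This schedule rests mostly on observations of thinner human sections, so pilot it on your longest-stored specimen. Image adjacent sections given one, two or three rounds, plus no-primary controls, at identical settings. Plot background-subtracted intensity against depth. A central trough suggests incomplete penetration, while a continuous fall suggests optical loss. Measure axons once labeling is even.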